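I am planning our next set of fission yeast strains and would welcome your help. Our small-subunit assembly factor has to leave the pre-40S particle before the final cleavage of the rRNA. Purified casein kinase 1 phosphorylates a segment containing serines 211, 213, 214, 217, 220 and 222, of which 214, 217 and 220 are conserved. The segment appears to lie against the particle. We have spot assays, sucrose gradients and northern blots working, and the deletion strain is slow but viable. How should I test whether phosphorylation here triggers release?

Most people would start with six alanines and dissect the cluster only if that strain were sick. That could end your project on a false negative. The segment may help grip the particle, so six substitutions could let the factor do its job and then fall off without phosphorylation. A smaller mutant that keeps its grip would stay trapped. The key decision is to build partial and full mutants together.

1. Change 214, 217 and 220 to alanine. They form your core because they are conserved and have the three-residue spacing this kinase favours.
2. In the same round, make the pairs 214/217 and 217/220, the core plus 213, and the six-alanine allele. Also mutate only 211, 213 and 222 to probe their contribution to binding. Had no core stood out, you would use both halves and an overlapping middle set.
3. Make a phosphomimetic with glutamates at the three core positions.
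4. Check protein levels, then compare growth and gradients for every strain beside the wild type and the deletion.
5. Pursue the allele with the greatest retention, however few sites it lacks. A real block should raise the bound fraction and cause precursor rRNA to accumulate on your northerns. Overexpressing it may also inhibit wild-type cells. The matching glutamate allele should relieve these defects, though glutamate does not always imitate phosphate.
6. Assay partial and full mutants with your purified kinase. If the full mutant takes up less phosphate yet grows better, suspect a bypass. Test whether it washes off particles at lower salt or still leaves after kinase depletion.
7. If defects are slight, combine the partial alleles with a mild mutation in a neighbouring subunit that helps displace the factor.

This reversal is known from a single protein, and weaker binding was not measured directly. Three substitutions may not be best for yours, and redundant sites could require all six. Even so, a healthy six-alanine strain cannot by itself show that phosphorylation is dispensable.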